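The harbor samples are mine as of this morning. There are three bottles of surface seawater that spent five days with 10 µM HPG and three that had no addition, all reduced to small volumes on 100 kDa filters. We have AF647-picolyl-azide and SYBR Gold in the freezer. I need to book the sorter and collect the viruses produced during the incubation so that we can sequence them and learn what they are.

I should book a late slot, because the click needs about six hours. Particles this small can vanish into sorter noise after the customary half hour. A long reaction with only 0.1 µM azide can give brighter virions on a darker background, with DNA that still amplifies. My final mix will also contain 0.5 mM copper sulfate, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM fresh ascorbate. Oxygen spoils the catalyst, so I'll purge every solution with argon and minimize headspace. Samples and controls get identical treatment, sealed and dark at room temperature.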